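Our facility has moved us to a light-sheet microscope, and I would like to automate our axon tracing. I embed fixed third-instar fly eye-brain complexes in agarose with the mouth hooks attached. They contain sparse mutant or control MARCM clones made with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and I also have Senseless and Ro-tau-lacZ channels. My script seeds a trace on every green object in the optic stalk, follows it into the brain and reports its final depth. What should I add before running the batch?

Your script needs a rule for Bolwig's nerve. This is the larval optic nerve, and you should expect it to be GFP-positive in spite of Tub-Gal80. Seeding in the stalk will capture it and report an extra deep terminal in each hemisphere, whether or not any clone exists.

1. Acquire reference volumes from larvae with the whole MARCM genotype and no heat shock. Look for one labeled bundle entering the lobe, with no green retinal growth cones in the lamina or medulla. The supporting evidence is sparse and the cause untested, so these volumes are your confirmation. Do not assume that a brightness threshold will separate nerve from clones.

2. Segment the nerve first in each experimental volume. Start near the mouth hooks and follow it across the eye-antennal disc, through the stalk and to the larval optic neuropil. Exclude that trace from all outputs.

3. Flag volumes where it cannot be found. Inspect them for dissection damage, inadequate imaging depth or absence of the driver or reporter.

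4. Move your seeds to GFP-positive cell bodies in the disc, where the nerve has none. Keep the entire disc, stalk and lobe in view. Review traces that touch the nerve by hand, and drop any whose continuity is uncertain.

5. Classify the remaining traces using nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5. The lacZ reporter marks the nerve too, so overlap of the two signals below the lamina cannot by itself indicate an error in targeting.

6. Run controls and mutants with the same settings. A few R2-R5 axons near the nerve reach the medulla even in normal animals.

7. Validate the pipeline on volumes lacking labeled disc cells, which must return zero axons. Have it warn of missing Gal80 when the whole photoreceptor field is green, but accept volumes in which only the nerve is.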